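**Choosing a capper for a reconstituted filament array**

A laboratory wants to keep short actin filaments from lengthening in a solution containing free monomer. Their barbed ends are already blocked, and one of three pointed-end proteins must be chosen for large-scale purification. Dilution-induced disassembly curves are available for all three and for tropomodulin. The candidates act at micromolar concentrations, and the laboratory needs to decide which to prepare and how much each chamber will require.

A quick choice from these curves could discard the best growth blocker and overestimate the dose a hundredfold or more. The curves describe retention of subunits, whereas the array requires exclusion of new ones. Tropomodulin does both at similar concentrations, but other cappers need not.

Base the decision on seeded elongation. Expose seeds (0.8 µM F-actin, 8 nM capping protein) to each candidate and to tropomodulin, starting in the low nanomolar range and continuing past the midpoint. Supply 2 µM actin monomer, 8% pyrene-labeled, in polymerization buffer. Express initial slopes as fractions r of the inhibitor-free value and fit r = 1 − A·c/(K + c) against concentration c.

Favor a low midpoint K and a maximal inhibition A near one. For a desired fractional inhibition f, smaller than A, the starting dose is c = fK/(A − f). Check that this dose does not nucleate filaments.

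Large discrepancies are documented for only one family in vitro, so every candidate needs testing. If the array must also survive monomer washout, the disassembly curves govern that step.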